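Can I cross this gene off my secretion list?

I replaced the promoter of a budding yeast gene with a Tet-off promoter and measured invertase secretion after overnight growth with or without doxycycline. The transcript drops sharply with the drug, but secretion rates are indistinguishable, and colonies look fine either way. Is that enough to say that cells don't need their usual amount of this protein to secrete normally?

Not yet, because you haven't measured normal secretion. The replacement promoter may supply the wrong amount of protein even when it is on. Both cultures could then secrete equally badly while still making good colonies, and dividing one by the other would erase the defect.

Get the strain you originally transformed out of the freezer. Run it beside your new strain, with and without doxycycline, at the same growth phase. Keep the rates in absolute units per cell and calculate these ratios, with confidence intervals:

1. The baseline ratio is B = drug-free Tet-off strain/drug-free original strain.
2. The shutoff ratio is W = treated Tet-off strain/drug-free Tet-off strain.
3. The fraction of normal secretion left is B × W, provided doxycycline doesn't affect the original strain.

Your experiment supplied only W. If B turns out low, the strain was defective before shutoff. Check independent transformants and compare protein levels using an antibody to the native protein. If B is near one, secretion really is preserved, although leftover protein or a redundant gene could explain that. Test a deletion, if viable, before crossing the gene off.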